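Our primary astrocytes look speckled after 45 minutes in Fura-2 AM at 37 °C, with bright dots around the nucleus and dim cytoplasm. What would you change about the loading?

I'd load at room temperature and cut the time to 30 minutes. Bright perinuclear dots with dim cytoplasm usually mean dye has accumulated in organelles, which long, warm loading encourages.

Use about 2 µM Fura-2 AM with 0.02% Pluronic in serum-free HEPES saline, mixed well from a fresh stock in dry DMSO. Wash twice, allow 20 minutes in the dark at room temperature for de-esterification, and image promptly. Stagger the coverslips so none sits waiting, and if you record at 37 °C, warm them only on the stage.

If dots persist, try 1 µM for 20 minutes and look at unloaded cells with the same settings, since older astrocyte cultures can contain autofluorescent granules. If the cytoplasm starts out even but fades or becomes speckled, add 1 to 2.5 mM probenecid to slow dye transport. Recheck the pH, and bear in mind that it also blocks pannexin-1, which matters if you study ATP release.

To check the new protocol, apply 10 to 20 µM digitonin to a spare coverslip while exciting near 360 nm. Cytosolic dye escapes quickly and trapped dye stays behind, so you want roughly 80 to 90% of the signal to disappear.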